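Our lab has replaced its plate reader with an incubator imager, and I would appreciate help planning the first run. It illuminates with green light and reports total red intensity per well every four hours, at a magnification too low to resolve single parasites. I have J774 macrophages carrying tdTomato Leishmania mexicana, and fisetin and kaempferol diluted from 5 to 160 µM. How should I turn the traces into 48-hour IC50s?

Get those IC50s from stained slides. Both compounds are flavonol aglycones, which can add red background to macrophage cultures at tens of micromolar, even after washing and blank subtraction. Your imager sums light just as the reader did, so it would score that background as surviving parasites.

Infect and dose chamber slides alongside the plate. At 48 hours, fix, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture under oil immersion. Multiply the percentage infected by the mean amastigotes per infected cell to get an infection index. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit by nonlinear regression.

The onset of interference depends on your optics and cells, so also image treated, uninfected macrophages at every dose, handled exactly like the infected wells. Discard traces at doses where their background exceeds vehicle variation or infected wells brighten with dose. Fit background-corrected imager data only if the remaining doses bracket 50% inhibition.

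Finally, measure macrophage toxicity at 48 hours. A CC50/IC50 near or below 1 means host damage could explain the effect.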